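A newly found enzyme that makes little RNA in the standard buffer looks like a dud. Yet that mildly alkaline buffer was designed for one particular polymerase, and some of its relatives become productive only in slightly acidic conditions.

Likewise, the human P2X7 receptor can seem partly disordered under the electron microscope when extracted by a recipe devised for rodent versions. Roughly doubling a sterol additive brings the missing parts into view. Both times, a borrowed setting creates what looks like an intrinsic defect.

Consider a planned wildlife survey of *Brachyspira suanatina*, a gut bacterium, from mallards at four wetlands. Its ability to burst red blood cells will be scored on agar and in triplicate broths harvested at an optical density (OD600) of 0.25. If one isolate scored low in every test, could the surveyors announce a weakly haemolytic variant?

Every isolate in this survey gets the same harvest density, just as the enzymes got one buffer and the receptors one recipe. An isolate that needs a denser culture would pass for a defective one, so the result would establish weakness only under the conditions tried.

In the pig bacterium *B. hyodysenteriae*, an isolate can be weak on agar and at 0.25 but fully active at about 0.55. No one knows why, and its relative may or may not do the same. Before announcing anything, the surveyors should chart growth and retest at a higher density beside a matched strong reference, especially if the isolate has no weak relatives. They should call it weak only if the gap clearly persists.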